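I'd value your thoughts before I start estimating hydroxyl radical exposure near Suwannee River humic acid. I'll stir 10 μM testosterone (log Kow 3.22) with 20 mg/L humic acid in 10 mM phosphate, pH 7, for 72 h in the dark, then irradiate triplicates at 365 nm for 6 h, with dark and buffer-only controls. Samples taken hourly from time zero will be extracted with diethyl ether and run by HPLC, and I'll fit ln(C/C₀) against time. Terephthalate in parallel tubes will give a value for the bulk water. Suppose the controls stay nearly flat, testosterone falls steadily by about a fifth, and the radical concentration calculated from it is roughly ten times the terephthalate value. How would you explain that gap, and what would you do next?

Let's start with extraction, which assumes that a neutral steroid moves freely into ether. Humic acid could hold some back, but our time-zero sample has already equilibrated for 72 hours, so constant incomplete recovery cancels in C/C₀. Recovery would have to fall progressively by nearly a fifth, only under light. That is unlikely for a moderately hydrophobic, reversibly bound steroid under mild irradiation.

Next, our calculation assumes a selective probe. The flat controls exclude substantial direct photolysis and dark loss. Humic triplets or singlet oxygen could contribute, but testosterone has no phenol, and its electron-poor enone is a poor target for either.

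Finally, probe kinetics were developed for uniform solutions. Here, radicals form within humic material and can be consumed nearby. Anionic terephthalate is repelled from that material, while some testosterone associates with it.

Our likeliest explanation is therefore higher radical exposure near the humic acid. The tenfold figure averages bound and free testosterone, so the local enhancement would be larger, roughly 100-fold if a tenth is bound. Next we should measure that fraction by dialysis and add a water-soluble scavenger such as formate, which should suppress terephthalate's response much more than testosterone loss.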